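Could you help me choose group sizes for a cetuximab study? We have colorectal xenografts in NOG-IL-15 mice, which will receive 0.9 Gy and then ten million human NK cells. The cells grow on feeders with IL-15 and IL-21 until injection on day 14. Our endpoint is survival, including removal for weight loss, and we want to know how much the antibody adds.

Change the cell preparation first. Cells injected straight from stimulation can cause severe weight loss within 48 hours, so early removals would contaminate your survival endpoint. Washing at harvest leaves them activated. Wash on day 12 instead, and finish the culture in RPMI with 10% serum and no cytokines. The host's IL-15 then sustains them, apparently with antibody-dependent killing intact.

The evidence is limited, so pilot each donor in irradiated mice, checking daily weights, plasma human IFN-γ and three-week persistence. Then calculate group sizes from pilot survival data obtained with rested cells.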